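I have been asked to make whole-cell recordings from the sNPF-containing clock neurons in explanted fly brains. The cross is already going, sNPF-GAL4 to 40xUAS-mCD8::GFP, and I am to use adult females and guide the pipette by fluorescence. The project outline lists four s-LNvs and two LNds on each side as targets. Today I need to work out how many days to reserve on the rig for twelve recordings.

Those targets come from the peptide map, but my pipette depends on the driver. sNPF-GAL4 rarely labels these neurons detectably, even with this reporter antibody-stained, and live fluorescence is unlikely to do better. I should expect about zero in females and under 0.5 of each class per hemisphere in males. Evidence is thin and covers one line, so before booking I will stain a few brains of each sex around ZT20, locate the cells with Timeless and PDF, and score their GFP. If almost none are positive, I need another driver.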